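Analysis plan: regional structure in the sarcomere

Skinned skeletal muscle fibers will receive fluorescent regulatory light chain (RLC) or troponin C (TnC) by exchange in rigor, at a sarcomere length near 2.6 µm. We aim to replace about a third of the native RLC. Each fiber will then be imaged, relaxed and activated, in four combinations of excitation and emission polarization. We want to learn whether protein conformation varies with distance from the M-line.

Subunits exchanged in rigor tend to incorporate best outside filament overlap. We therefore expect RLC to be brightest in the proximal P-zone and TnC in the I-band. Easier access probably outweighs any loosening of RLC on strained cross-bridges, so assuming even labeling could turn a brightness gradient into a false structural finding.

1. We will locate the start of overlap at half the exchange sarcomere length minus the thin-filament length, about 0.2 µm from the M-line.
2. We will measure the point spread function (PSF) and fit total intensity with PSF-convolved zonal densities, ρ, initially allowing 10% nonspecific binding.
3. Because laboratories report mixed results, we will test that fit against a blurred, uniformly labeled model.
4. Conformation will come from the intensity-normalized order parameter P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis. We will fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ⊗ denoting convolution.

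We will accept regional differences if they survive both density models, relaxed TnC gives flat P2, and sarcomere averages match whole-fiber measurements.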